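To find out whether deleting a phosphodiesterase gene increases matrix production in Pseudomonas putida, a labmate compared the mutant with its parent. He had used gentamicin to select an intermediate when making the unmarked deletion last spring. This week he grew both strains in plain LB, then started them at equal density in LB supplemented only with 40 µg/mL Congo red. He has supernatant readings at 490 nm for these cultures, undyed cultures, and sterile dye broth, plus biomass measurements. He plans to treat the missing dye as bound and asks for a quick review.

His plan is sound. Missing dye becomes ambiguous when cultures contain gentamicin together with Congo red, typically to hold a plasmid. The drug can bring the dye out of solution, and a supernatant reading cannot separate that loss from binding. His only use of gentamicin was during strain construction months ago. None went into this week's cultures, so it cannot have removed any dye.

He can go straight to the calculation. For each replicate, he should subtract the undyed culture's absorbance from the dyed culture's absorbance and divide by the absorbance of the sterile dye broth. That gives the fraction still in solution. Subtracting it from one and multiplying by 100 gives percent bound. If the mutant and parent grew to different extents, he should divide by biomass before comparing them.

Consistently greater binding by the mutant would support the idea that the deletion increases dye-binding matrix. Neither strain depends on a plasmid, so retention plating is unnecessary, and he can finish the analysis with the measurements he has.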